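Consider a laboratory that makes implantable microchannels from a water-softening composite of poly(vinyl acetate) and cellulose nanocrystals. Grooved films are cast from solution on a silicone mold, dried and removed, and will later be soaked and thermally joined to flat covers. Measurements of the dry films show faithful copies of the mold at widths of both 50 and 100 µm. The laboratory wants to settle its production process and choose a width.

**Question 1. Do faithful dry copies show that the process is ready?**

They do not, because the damage comes later. Soaking and bonding leave a merely cast groove with around a quarter to a half of its original depth, and swelling should not be expected to offset this. The meaningful measurement is a cross-section of the bonded device. Its height h belongs in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], which relates pressure drop to viscosity μ, length L, flow rate Q and width w. Halving the height of a shallow channel multiplies predicted resistance about sevenfold, although the estimate is rough for distorted shapes.

**Question 2. How should the devices be made?**

Casting should supply the shape and pressing should preserve it, since embossing alone gives almost no relief. Dry the dimethylformamide dispersion on ridged PDMS in a vacuum for one week at 60 °C. Then comes the decisive step: heat-press the film, undisturbed on its mold, for one hour at 90 °C between PTFE sheets. The pressure must be found by experiment, taking the least that lets samples withstand bonding. Slightly shallower grooves are normal.

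Demold once cool. A brittle film can be moistened with droplets and redried in a vacuum at 60 °C for 30 minutes. Press the cover on its own slab, immerse both parts overnight in deionized water at 20 °C, align them, and join them at 50 °C for 15 minutes. A device passes if air driven through it underwater escapes only from its outlets.

**Question 3. Will either width do once the film is pressed?**

No, an implant calls for about 50 µm. At a wet modulus near 5 MPa, adhesion can hold a 100 µm roof against the floor. This guidance rests on few animals and one composite with 15% nanocrystals by weight. Recheck sections and implanted flow for your own formulation, depth, cover thickness and bonding method.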